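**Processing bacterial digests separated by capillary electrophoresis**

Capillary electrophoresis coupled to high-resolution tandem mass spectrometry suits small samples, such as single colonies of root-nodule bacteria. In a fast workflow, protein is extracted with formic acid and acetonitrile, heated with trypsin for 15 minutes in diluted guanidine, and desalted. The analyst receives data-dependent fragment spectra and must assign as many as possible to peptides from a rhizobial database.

A search engine can identify only the candidates it generates. Rapid digestion may leave most peptides with several intact cleavage sites, regardless of how they are later separated. The customary allowance of two missed cleavages excludes many of these, and the surviving identifications make digestion appear more complete than it was.

Begin therefore with the unsearched data. Convert each fragmented precursor to neutral mass by M = z × (m/z − 1.0073). Well-digested material lies mainly below 3,000 Da, and a substantial heavier population calls for a wider search. Start at five missed cleavages, with masses to about 6,000 Da and length and charge ranges covering the observed ions.

Next, vary only the allowance, from two to five, on representative files at 1% false discovery rate. Extend the series while counts rise, and adopt the smallest value close to the plateau. Verify that the gained peptides contain the additional sites and clearly outscore decoys.

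Peptide yields typically increase two- to threefold. That expectation derives from limited experience with liquid chromatography, so the series also serves as the check for electrophoretic data.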